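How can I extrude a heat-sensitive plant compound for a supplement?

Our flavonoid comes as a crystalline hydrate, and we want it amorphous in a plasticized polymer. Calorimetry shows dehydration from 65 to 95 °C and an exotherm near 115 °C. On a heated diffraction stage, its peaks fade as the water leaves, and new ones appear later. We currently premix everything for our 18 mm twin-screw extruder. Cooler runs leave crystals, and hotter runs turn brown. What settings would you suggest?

Give the flavonoid its own feeder, downstream. The fading peaks point to a disordered state that polymer can absorb readily. Your premix may pass through that state and recrystallize while the carrier is still stiff.

Send polymer and plasticizer through the main throat and melt them over two kneading blocks. Cool the drug port and everything after it to within the dehydration range, say 80 °C. Probe the melt, which can arrive 5–10 °C hotter, and adjust plasticizer for roughly 1,000–10,000 Pa·s. Don't rely on released water to soften it.

Add the hydrate directly ahead of a 90° kneading block, followed by long-pitch conveying elements. Its feed rate is dry throughput × drug fraction / (1 − hydrate water fraction). Start at 6 g/min, 200 rpm and no more than 10% loading. Never predry it, since anhydrous crystals seed recrystallization.

Support for this comes only from carbamazepine in one matrix, so run your anhydrous form identically and compare both under polarized light. If crystals persist, mix harder or load less before adding heat.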